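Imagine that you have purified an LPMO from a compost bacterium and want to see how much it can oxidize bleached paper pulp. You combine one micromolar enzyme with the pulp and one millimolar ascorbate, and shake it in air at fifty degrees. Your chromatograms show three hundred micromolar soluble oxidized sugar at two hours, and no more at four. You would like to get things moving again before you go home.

Most of you would reach for two tubes, enzyme and ascorbate. Surely vitamin C cannot survive such an afternoon? Well, enough of it can, and the enzyme may be the first to go. One cut costs about one ascorbate, so your soluble products explain just thirty percent of what you supplied. Bound products and side reactions take more, but there may be some left. Add another full dose and you can actually get less from your fresh enzyme, probably because surplus peroxide damages it.

We know this for only a few enzymes, so ask your own suspension. Make five portions. Leave one alone, and give the others enzyme, ascorbate, both, or pulp plus ascorbate, at the doses you began with. About twenty hours later, filter, digest with endoglucanase, and measure the oxidized dimers and trimers. Correct for dilution and subtract the untouched portion.

Did enzyme alone work, while the additions without enzyme failed? Then your catalyst had died. Replace it, include ascorbate only if the pair did better, and check again next round, because the reductant will not last forever.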